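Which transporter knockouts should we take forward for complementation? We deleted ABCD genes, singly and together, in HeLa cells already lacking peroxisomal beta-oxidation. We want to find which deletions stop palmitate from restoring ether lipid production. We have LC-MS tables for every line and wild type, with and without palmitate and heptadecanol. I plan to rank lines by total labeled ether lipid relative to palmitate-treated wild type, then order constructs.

Ranking by a total against treated wild type is common, but it can make an unrescued line look improved. Palmitate markedly depresses wild-type ether PC labeling, which shrinks your denominator. Totals also blunt true rescue, because beta-oxidation-deficient cells regain almost all their ether PE synthesis while their ether PC stays put. You could order the wrong constructs.

Build the shortlist from PE(O-39:7). Divide its area by the PE standard's area, multiply by the amount of standard, and divide by mg protein. Take away the corresponding no-heptadecanol value. Then compare each line with itself, with and without palmitate, keeping both wild-type conditions as benchmarks. Give PC(O-37:4) its own secondary column, using the PC standard.

Pursue deletions that weaken the PE rise relative to the beta-oxidation-deficient parent. A line missing every peroxisomal ABCD transporter should show no rescue. Flat PC cannot identify a transport defect, since you expect it in the parent too. This behavior has been characterized only under narrow conditions, so verify it in your parent line before ordering.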